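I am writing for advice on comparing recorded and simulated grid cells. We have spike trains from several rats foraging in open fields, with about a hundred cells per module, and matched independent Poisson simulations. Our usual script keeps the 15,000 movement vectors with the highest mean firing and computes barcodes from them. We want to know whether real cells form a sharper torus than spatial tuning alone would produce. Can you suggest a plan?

The usual approach is to run that script on everything, but its selection rule favors the recordings. High activity probably picks out dependable oscillation peaks in real populations and accidental spike surpluses in Poisson ones. Raising simulated rates won't fix this. Switching to random sampling just hands the advantage to the model, because recordings then lose much of their torus.

Instead, analyze each dataset with both your current subset and 15,000 random movement vectors. Include a second simulation in which one rectified sum of cosines, normalized to a mean of one, multiplies all rates. Use your spectral peaks, typically around 4 and 8 Hz. This control should gain and lose its torus along with the recordings.

Keep later processing identical, and repeat across about 20 simulations and draws. In each condition, look for two long H1 bars overlapping one long H2 bar, judged against shuffles. Present both rules together, and if the winner changes, say that sharpness depends on selection. The direction is better supported than the magnitude, so estimate that from your own repeats.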